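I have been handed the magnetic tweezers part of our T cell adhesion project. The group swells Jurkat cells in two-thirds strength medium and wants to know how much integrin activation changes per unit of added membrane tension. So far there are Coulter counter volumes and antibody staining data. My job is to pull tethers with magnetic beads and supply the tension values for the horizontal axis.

Before building that axis, I need to establish that there is any added tension. These cells carry microvilli and folds, which may release membrane at nearly constant tension. Larger volumes and altered staining cannot settle the question.

First, I will estimate the demand from A/A₀ = (V/V₀)^(2/3), treating the cells as spheres. At this dilution, volume should grow by half at most, requiring about 30% more apparent area. Neutrophils have around 100% to spare. If Jurkat cells are similar, my starting prediction is a force ratio of 1.0, and a low resting force would not change it. That is a borrowed estimate, and other groups' findings conflict, so I must test our line.

Second, I will record each cell's tether holding force before and after dilution, giving other cells an isotonic mock exchange. The Coulter volumes come from suspended cells, so I should also measure volume in attached cells at the times I pull.

Third, I need a flat result to be informative. We will agree on the smallest force change that matters, and I will collect enough pairs for a confidence interval that could exclude it. Arp2/3 inhibition will test whether my tweezers can detect a real shift. Small or fleeting rises could still escape me.

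Fourth, I will convert force using T = F²/(8π²κ), with κ the bending rigidity. If κ holds steady, squaring the force ratio gives the tension ratio. This is apparent tension, which includes attachment to the cortex.

Fifth, if force stays level, I will step through more dilute media to find where it climbs, using dye exclusion to confirm that cells stay intact.

Finally, I will link integrin activation to tension only where tension measurably changed. Otherwise, curvature, shape and osmotic side effects remain candidates, and confining cells in normal medium would help separate them.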